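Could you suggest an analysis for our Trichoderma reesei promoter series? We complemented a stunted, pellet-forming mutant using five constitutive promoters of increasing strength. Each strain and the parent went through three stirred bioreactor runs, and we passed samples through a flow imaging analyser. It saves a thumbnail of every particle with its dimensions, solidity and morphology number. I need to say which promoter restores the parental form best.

Partly complemented pellets can sprout normal hyphae in scattered spots while rounding up, so your analyser may record lower solidity and lower aspect ratio together. Morphology number, approximately (solidity/aspect ratio)^1.5, then barely registers the rescue.

Compare each promoter with the parent separately for diameter, aspect ratio and percentage of fungal area in pellets, using runs as replicates. Rank on those differences. Before penalising reduced solidity, open the thumbnails and distinguish healthy sprouts from shear damage or poor outlining. Evidence for this pattern is limited, so confirm it in fresh samples under a microscope.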